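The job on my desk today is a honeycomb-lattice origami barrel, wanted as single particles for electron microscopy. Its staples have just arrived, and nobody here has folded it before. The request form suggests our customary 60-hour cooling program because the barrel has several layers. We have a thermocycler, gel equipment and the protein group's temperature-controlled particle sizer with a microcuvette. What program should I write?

Several layers need not mean days. Folding may finish within hours in a narrow range, and further warmth probably just clumps the barrels. The sizer can locate that range, since scattering rises as staples bind. I will denature 20 µL of folding mixture at 67 °C, then record static intensity for 30 minutes per degree while cooling. My program will be 15 minutes at 67 °C, only the strongly rising steps, each held to its plateau, then straight to 4 °C. Intensity cannot identify monomers, so a gel and images must confirm them.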